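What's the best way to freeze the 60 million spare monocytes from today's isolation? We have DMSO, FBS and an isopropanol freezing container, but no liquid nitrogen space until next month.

Freeze them today in 90% FBS with 10% DMSO and keep them at −80°C. A month there is generally fine, with perhaps a modest loss in recovery.

1. Label six cryovials for 10 million cells each. Have the freezing container at room temperature, filled to the line with isopropanol.
2. Prepare 3 mL of 20% DMSO in FBS and chill it, since mixing releases heat.
3. Pellet the cells at 300 g for 10 minutes and resuspend gently in 3 mL of cold FBS, using polypropylene to limit sticking.
4. Add the DMSO mixture dropwise while swirling, dispense 1 mL per vial, and get the container into the −80°C freezer within about 10 minutes.
5. Tomorrow, move the vials to a prechilled box at the back, away from temperature swings. Transfer them on dry ice when nitrogen space opens.

To use them, thaw quickly at 37°C, dilute gradually into 10 mL of warm medium, and spin out the DMSO. DNase I at 50 to 100 µg/mL helps if they clump. Plan on recovering roughly 60 to 80%, and if you're making DCs or macrophages, plate straight into medium with cytokines. Frozen monocytes can respond somewhat differently from fresh ones, so keep that consistent within a comparison.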